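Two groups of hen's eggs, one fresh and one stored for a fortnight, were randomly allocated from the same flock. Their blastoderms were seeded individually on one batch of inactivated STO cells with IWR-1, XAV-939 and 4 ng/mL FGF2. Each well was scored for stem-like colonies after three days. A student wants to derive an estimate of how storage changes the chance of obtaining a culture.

Ordinarily one compares success fractions, which can mislead if an unsuitable feeder causes the failures. Primary mouse embryonic fibroblasts do that to chicken cells in this medium. Here both groups share STO, which supports them, so the ordinary comparison holds.

Each embryo independently succeeds with probability p. Observing k successes among n embryos has likelihood proportional to p^k(1 − p)^(n − k), which peaks at p = k/n. The storage effect is therefore estimated by k(stored)/n(stored) − k(fresh)/n(fresh). Report it with a confidence interval for a difference between proportions.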